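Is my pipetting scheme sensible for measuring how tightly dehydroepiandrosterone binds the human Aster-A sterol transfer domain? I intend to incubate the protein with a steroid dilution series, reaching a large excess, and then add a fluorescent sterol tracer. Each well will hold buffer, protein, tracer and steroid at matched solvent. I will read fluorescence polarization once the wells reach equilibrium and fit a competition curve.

Yes, your scheme is fine. Premixing an Aster domain with excess steroid causes trouble in liposome transfer assays, where transfer stalls before speeding up and the initial slope overstates lasting inhibition. For those assays, the steroid gets two minutes with the liposomes and protein goes in last.

Your wells contain no membranes, and you are reading an equilibrium, which is the same whichever component arrives first. Keep the premix, include tracer-only and vehicle wells to define the signal range, and fit polarization against steroid concentration as you planned.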